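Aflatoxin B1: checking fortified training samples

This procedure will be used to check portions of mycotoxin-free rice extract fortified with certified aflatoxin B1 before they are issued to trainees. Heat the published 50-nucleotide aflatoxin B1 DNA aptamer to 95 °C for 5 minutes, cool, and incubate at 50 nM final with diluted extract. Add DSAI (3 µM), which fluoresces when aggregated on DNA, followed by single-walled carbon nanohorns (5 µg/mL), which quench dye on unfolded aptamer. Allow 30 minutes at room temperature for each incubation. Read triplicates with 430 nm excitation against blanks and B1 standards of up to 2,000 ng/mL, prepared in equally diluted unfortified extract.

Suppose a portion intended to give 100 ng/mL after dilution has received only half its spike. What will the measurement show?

An assay of this kind is established in clear buffer or dilute food extract. It relies on the sample transmitting blue light, allowing the aptamer to fold, and containing little else that binds the dye or coats the nanohorns. Diluted rice extract is pale and low in salt, so it fits those conditions well. Residual solvent, protein or phytate could shift the background or slope, but the standards contain equally diluted extract and share those effects. Aflatoxin's own fluorescence is excited near 365 nm and contributes little at 430 nm.

The more serious question is saturation. At a molecular mass of 312, concentrations of 50 and 100 ng/mL correspond to about 160 and 320 nM, both above the 50 nM aptamer. With very tight, unopposed binding, the two could look alike. Here, however, the nanohorns compete for unfolded aptamer, which shifts the response towards higher toxin concentrations, so a molar excess does not itself imply a plateau. To conceal the error, the curve would have to be essentially flat by 50 ng/mL, only a fortieth of the top standard. Flattening near the top is much more plausible, and an early plateau would be evident in the standards themselves.

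The under-spiked portion should therefore read about 50 ng/mL, roughly half the intended value. Less toxin leaves more aptamer adsorbed and quenched, so its fluorescence will lie above the blank and below the 100 ng/mL standard. The raw intensity need not halve, because there is background fluorescence and the response may be curved. Interpolation between standards bracketing 50 and 100 ng/mL should reveal the shortfall, and the portion should be remade before issue.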